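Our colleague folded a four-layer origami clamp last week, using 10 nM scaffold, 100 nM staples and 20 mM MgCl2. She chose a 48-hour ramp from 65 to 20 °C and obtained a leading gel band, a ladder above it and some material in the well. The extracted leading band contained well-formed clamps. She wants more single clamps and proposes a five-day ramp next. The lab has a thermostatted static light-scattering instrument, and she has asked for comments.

The five-day ramp is likely to make matters worse. Her images show that the clamp can fold, while the ladder and well suggest that clamps are sticking to one another. Multilayer structures can finish folding in 1–4 hours within a narrow temperature range. Most of a long ramp comes afterwards, when the probable effect of warmth is association. She should find that range and spend her annealing time there.

1. She should place about 20 µL of fresh, unchanged folding mixture in the scattering instrument and record intensity against time. Unbound staples contribute little, whereas a scaffold roughly doubles its mass on folding.

2. After denaturation at 65–67 °C, she should cool in 1 °C steps of about 30 minutes each. High readings at the outset may be bubbles.

3. The steps with large intensity gains define the window. She should not assume that four layers mean a low window, since it could lie above 60 °C. A heating scan is no substitute because melting occurs higher, and a hurried cooling scan reads too low.

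4. Each hold should cover the time needed to reach a plateau. That means 10–30 minutes for quick steps and about an hour for any that are still rising.

5. The production run should be 15 minutes at 67 °C, the chosen holds and rapid cooling to 4 °C. Dropping the slow tail is the most important change.

6. She should run this product beside the 48-hour batch, compare leading bands, slower bands and wells, and image the extracted monomers. Intensity alone cannot tell a good clamp from an aggregate.

Incomplete clamps would call for another look at the window and the holds within it. A persistent ladder would call for less warm time below it. The evidence for this approach is qualitative and limited, and some structures may need longer, so her own gel and images should decide.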